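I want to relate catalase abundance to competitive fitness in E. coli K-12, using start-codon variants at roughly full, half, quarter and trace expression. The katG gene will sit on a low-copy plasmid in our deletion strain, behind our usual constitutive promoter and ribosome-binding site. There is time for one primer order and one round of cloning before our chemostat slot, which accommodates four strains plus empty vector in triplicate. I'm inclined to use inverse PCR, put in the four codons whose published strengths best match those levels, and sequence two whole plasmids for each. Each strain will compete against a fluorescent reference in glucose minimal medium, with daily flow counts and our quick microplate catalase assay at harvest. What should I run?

I need four strains that actually span the range, and I get one attempt. Stray PCR mutations are covered by sequencing two whole plasmids each. Any cost of the reference's fluorescence is shared across competitions, and the empty vector accounts for the backbone, so neither needs another control.

The weaker assumption is that published codon strengths will carry over. Those values belong to another coding sequence, ribosome-binding site and growth condition. Initiation depends on the codon together with ribosome pairing and local RNA folding, so with a strong site my ATG, GTG and TTG could bunch together, while the remaining codons could all fall near zero. I trust the rough order much more than the spacing. I risk filling fifteen vessels with effectively two expression levels and finding out only at harvest. Extra variants made in parallel cost a few primers, whereas afterwards I cannot make them at all.

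My catalase assay can choose among them beforehand. If the deletion strain retains katE, it will contribute background, particularly in slow or stationary cultures, but exponential cultures read against empty vector should let me rank the constructs. The levels may shift in the chemostat, so the harvest measurement still matters.

I'll order a wider panel in the single primer order: ATG, GTG, TTG, CTG, ATT and ACG, plus the first three with a modestly weakened ribosome-binding site in case codons alone leave the middle empty. I'll clone and sequence them together. Before the slot, I'll assay them in the deletion strain growing exponentially in glucose minimal medium, normalise to cell density, and take the four closest to full, half, quarter and detectable trace. Those go into the triplicate competitions with empty vector, and I'll plot fitness against measured activity.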